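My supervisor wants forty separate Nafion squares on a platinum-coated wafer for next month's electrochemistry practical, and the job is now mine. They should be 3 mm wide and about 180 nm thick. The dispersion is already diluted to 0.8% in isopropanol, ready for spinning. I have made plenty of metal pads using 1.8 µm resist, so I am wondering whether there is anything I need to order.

I need to order AZ 4620 and pattern it 15–20 µm thick, roughly a hundred times my final film. My metals arrived as solids, whereas this coating arrives about 99.7% solvent by volume. Getting 180 nm means drying down some 60 µm of liquid, so I cannot trust my usual tenfold clearance. Tall walls should break the surface early enough to separate the squares before they set into one tearable skin.

That explanation is plausible but unproven, so I will strip a test piece and look for absent or connected squares first.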